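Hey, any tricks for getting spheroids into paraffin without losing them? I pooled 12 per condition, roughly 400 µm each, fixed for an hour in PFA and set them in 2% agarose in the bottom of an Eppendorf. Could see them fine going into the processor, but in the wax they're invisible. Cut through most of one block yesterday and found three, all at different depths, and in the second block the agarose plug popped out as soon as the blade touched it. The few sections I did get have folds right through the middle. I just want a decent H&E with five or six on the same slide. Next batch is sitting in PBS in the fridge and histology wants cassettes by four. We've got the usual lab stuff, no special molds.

Tint them with eosin and set them in one plane in a thin, flat agarose block. Stain for a minute or two, rinse briefly, and transfer with a cut, BSA-rinsed tip into a detached Eppendorf cap. Remove the PBS, add 2% agarose at about 55–60 °C, and quickly nudge all 12 together on the bottom. Warming the cap buys you time.

Chill for ten minutes, ease the disc out and trim it to 2–3 mm thick. Nick the edge opposite the spheroid face, wrap it in lens paper and hand over the cassette in 70% ethanol.

The plug probably popped out because it was too thick to dehydrate and take up wax fully, which also causes folds. Ask histology for a routine overnight cycle, eosin in the processing alcohol if possible, and embedding spheroid face down, with the disc kept hot so it bonds to the wax.

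Chill the block on wet ice, trim gently and collect 4–5 µm ribbons as soon as you reach pink dots, checking unstained sections under the microscope. The best will be about 150–250 µm into the spheroids. Float them at 40–42 °C until flat.

Keep the plug that popped out, too. If it's firm, re-embed it after an hour in molten wax, and if it's rubbery, ask for reprocessing.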